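A sensor builder naturally assumes that a silent aptamer, a DNA strand selected to grip a target, has failed to bind. Yet it can bind silently at one temperature and signal well at another, probably because its starting shape changes.

A biochemist may similarly write off a carboxylated yeast polysaccharide that binds a lectin weakly. Extra calcium partly rescues it, possibly through a change of shape, while the original gains nothing. Both judgments mistake an unfavourable setting for an inferior candidate.

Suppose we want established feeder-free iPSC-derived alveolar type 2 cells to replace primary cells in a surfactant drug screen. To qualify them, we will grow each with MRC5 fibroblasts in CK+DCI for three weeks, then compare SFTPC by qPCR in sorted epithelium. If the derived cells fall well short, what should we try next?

Look at what we held constant across dissimilar cells, because a common environment penalises those least adapted to it. Where the others had temperature or calcium, we have fibroblasts. Primary cells depend on them here, but in the line studied, MRC5 lowers SFTPC and turns some cells KRT17-positive within a week. We might discard a usable screening model.

Before changing lines, repeat the comparison with the derived cells feeder-free. Plate them seven days before harvest, and the primary cocultures 21 days before, to reach similar confluence together. Measure SFTPC and KRT17. The gap should narrow, though it need not close.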